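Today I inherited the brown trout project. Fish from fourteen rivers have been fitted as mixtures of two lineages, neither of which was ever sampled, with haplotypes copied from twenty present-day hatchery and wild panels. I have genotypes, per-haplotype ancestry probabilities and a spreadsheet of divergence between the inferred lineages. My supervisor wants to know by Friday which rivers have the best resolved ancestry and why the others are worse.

What does the model actually see? It sees only donors. If those sit equally near both lineages, it will struggle however divergent the lineages were, so I shouldn't expect that spreadsheet to track accuracy.

I need the panel contrast, Rst. I'll rebuild lineages a and b from the best-supported segment assignments, skipping rivers where one is nearly absent. Next comes Weir–Cockerham Fst, F, against each panel p, with counts taken site by site and combined as a ratio of sums. Averaging [F(a,p) − F(b,p)]² / (0.5 × [F(a,p) + F(b,p)]) across panels gives Rst.

From haploid probabilities X at G positions, I'll also get expected accuracy, approximately [ΣX² − (ΣX)²/G] / [ΣX − (ΣX)²/G].

Where both are low despite substantial divergence, I'll suspect the panels. Where only accuracy is low, I'll consider old mixing or a scarce minor lineage. Rst leaves most variation in accuracy unexplained, so these are leads to follow up. Expected accuracy can itself be optimistic, which I can test by simulating admixture and removing the true sources from the donors.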